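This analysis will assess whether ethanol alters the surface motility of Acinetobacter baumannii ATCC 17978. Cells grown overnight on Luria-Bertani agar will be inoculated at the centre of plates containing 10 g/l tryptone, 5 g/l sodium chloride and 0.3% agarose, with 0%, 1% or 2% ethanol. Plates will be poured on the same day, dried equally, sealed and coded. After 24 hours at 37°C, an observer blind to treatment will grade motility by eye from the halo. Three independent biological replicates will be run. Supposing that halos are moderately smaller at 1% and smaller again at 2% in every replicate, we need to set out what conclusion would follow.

A halo reflects both multiplication and movement, so I first wonder whether ethanol could simply be slowing growth. To explain a visibly smaller halo, it would need to impose an appreciable growth penalty even at 1%. That seems unlikely for A. baumannii, which tolerates low ethanol concentrations well and uses ethanol as a carbon source. In a tryptone medium with no added sugar, 1% is more likely to be roughly neutral or to improve the yield over 24 hours. Some slowing at 2% is plausible and could contribute to the further decrease, but it is a poor explanation for a trend already present at 1%. Growth curves in matching broth would size that contribution if it mattered.

I also consider the surface, since spreading on soft agarose is very sensitive to moisture. Same-day pouring, equal drying and sealing leave little room for a systematic difference that follows dose in every replicate. Some ethanol will evaporate during preparation, but that would lower the exposure and tend to weaken the effect. Blinded grading by eye is adequate for ranking consistent, visible differences.

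I would conclude that ethanol at nominal concentrations of 1–2% moderately reduces the surface motility of ATCC 17978 in a dose-dependent manner on this medium at 37°C. I would report it as a graded reduction in spreading, without a percentage effect. The assay leaves open the mechanism, such as altered pili, surface polysaccharide or adhesion.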